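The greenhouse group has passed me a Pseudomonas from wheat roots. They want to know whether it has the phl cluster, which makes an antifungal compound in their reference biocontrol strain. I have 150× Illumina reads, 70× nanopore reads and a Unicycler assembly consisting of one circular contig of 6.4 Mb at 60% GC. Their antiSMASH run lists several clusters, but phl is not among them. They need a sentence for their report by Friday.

An absence claim from a hybrid assembly makes me stop and think about how it was built. Unicycler begins with a short-read graph, so regions that Illumina barely samples can be left out despite plentiful long reads. That is a concern at extreme base composition. Beyond 70% GC, the shortfall can top a tenth of the genome and take whole clusters with it. For such a strain I would assemble the long reads independently, polish as needed, align the two assemblies at the nucleotide level, and confirm any absence in the raw reads.

This strain is 60% GC, however, comfortably within the range where Illumina coverage is good and hybrids can be essentially complete. The phl genes form a compact chromosomal cluster of unremarkable composition, so I am not chasing a repetitive integron either. I have no reason to build a second assembly, and I will do the usual job.

First, I will confirm that the assembly belongs to this isolate and look over its standard completeness and contamination scores. Reports on hybrid completeness differ from lab to lab, so the ordinary read-depth plot deserves a glance too, as it would for anyone's genome.

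Second, I will search the contig with the reference strain's whole cluster using BLASTN, then with its individual proteins using TBLASTN, in case this copy is divergent and escaped annotation.

Third, I will inspect any hits in context. A lone regulator or transporter resembling one in the cluster does not count. I need the biosynthetic genes together, particularly phlD.

Fourth, I will locate the genes that flank the cluster in the reference and, if that neighbourhood is conserved, see what lies between them here.

If the searches turn up the cluster, I will send its coordinates. If they are empty and the routine quality checks pass, I will tell the group that the isolate lacks phl, naming the assembler and the searches used.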